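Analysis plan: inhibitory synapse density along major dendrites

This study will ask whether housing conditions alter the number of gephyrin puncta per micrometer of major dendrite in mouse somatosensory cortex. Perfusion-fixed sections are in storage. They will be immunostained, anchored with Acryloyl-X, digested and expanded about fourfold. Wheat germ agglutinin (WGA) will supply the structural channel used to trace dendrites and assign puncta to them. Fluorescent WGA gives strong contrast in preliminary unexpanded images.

Structural labeling. Both punctum assignment and dendritic length require continuous outlines. Directly conjugated WGA will not be relied upon, because its scarcity of lysines makes amine anchoring inefficient. Preliminary contrast and gephyrin antibody retention say little about its survival.

Sections will instead receive biotinylated WGA and then acrylamide-modified streptavidin, with washes after each and no free biotin. The streptavidin will precede gelation so that copolymerization fixes the pattern in place. Acryloyl-X treatment, gelation and digestion will follow. After protease removal, a biotin-coupled fluorophore will be applied, and gels will be washed and expanded.

Validation. Because published experience is inconsistent, the analyst will first compare expanded pilot sections prepared this way, with direct WGA, and without WGA. These will determine exposure, background and usable depth.

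Outcome. Tracing will be blind to housing and confined to major dendrites within well-labeled depths. Density will equal assigned puncta divided by traced length, after that length has been divided by each gel's linear expansion factor. Groups will be compared with the animal as the unit.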